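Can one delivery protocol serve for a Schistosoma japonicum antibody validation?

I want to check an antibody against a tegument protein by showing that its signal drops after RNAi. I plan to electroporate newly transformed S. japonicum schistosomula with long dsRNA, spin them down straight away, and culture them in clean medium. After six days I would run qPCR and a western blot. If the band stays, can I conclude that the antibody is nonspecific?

No, because the band could persist simply through poor knockdown. In young S. mansoni, removing dsRNA just after the pulse leaves about half of a tegument transcript, while an unpulsed soak leaves less than a quarter. The worms may be eating the dsRNA, or the pulse setting may be inefficient, but either way you need to find out what keeping it in the medium does for your target.

Labs disagree on how the methods compare, and S. japonicum need not behave like its relative. Split each of two or more batches between your protocol and a six-day soak, with an irrelevant-dsRNA control for each. For the soak, begin with the S. mansoni conditions of 30 µg/ml long dsRNA in Basch Medium 169 with 5% serum, at about 400 worms in 1 ml.

Read the day-six qPCR before interpreting any blot, and remember that protein can outlast its transcript. Use soaked worms for the antibody test if their knockdown is deep enough and at least equals that of the pulsed ones.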